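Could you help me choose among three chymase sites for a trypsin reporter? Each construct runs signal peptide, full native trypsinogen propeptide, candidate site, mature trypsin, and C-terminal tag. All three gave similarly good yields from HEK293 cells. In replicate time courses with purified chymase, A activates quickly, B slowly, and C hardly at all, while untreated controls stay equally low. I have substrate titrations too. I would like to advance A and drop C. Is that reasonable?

Activity from an engineered zymogen reflects both how well its site is cut and how much of the protein can be activated. A good site can therefore look poor when it has replaced trypsinogen's acidic propeptide, typically with low yield as well. Your constructs all contain that propeptide upstream of the site, and they express equally well. That concern does not apply, so take the ranking as it stands.

1. Advance A, keep B as a reserve, and drop C. Nothing needs rebuilding.
2. Choose an incubation at which A has plateaued and its untreated control remains low.
3. Fit your substrate titrations at that incubation time, and report the signal window as activated Vmax divided by untreated Vmax.
4. Check processing on an immunoblot, then use N-terminal sequencing to establish that chymase cuts exactly at the start of mature trypsin.
5. Expose A to the other proteases expected in your samples, and avoid material containing enterokinase.

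If those routine checks pass, use A as your reporter.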